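How often does a targeted change remove only its target? I've been reading about a mutation that separates the gene regulator YAP from its partner TEAD. It also loosens contact with SRF, another partner, making TEAD seem essential for responses that don't need it.

Then there's trypsin's precursor. Replacing its removable leading segment with a new activation site reduces yield and activity, possibly because the segment assists folding too. The new site gets blamed. The first reading overlooks a second job, and the other may too.

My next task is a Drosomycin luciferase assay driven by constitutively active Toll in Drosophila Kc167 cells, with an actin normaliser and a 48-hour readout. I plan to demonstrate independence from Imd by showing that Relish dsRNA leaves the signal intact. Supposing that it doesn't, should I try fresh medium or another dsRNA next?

I too am counting on a removal being selective, when a part with two uses takes both with it. Relish could be my YAP surface or leading segment, with Imd wrongly accused. Neither fresh medium nor another Relish dsRNA would fix that.

With Spätzle in S2 cells, this reporter can require Relish plus Dorsal, but not upstream Imd components. Results conflict between labs, and my cells and stimulus need their own calibration.

I'll change genes, since RNAi can't spare half a protein's duties. Beside Relish and Dorsal, I'll silence MyD88, which should block induction, and Imd and Kenny, which shouldn't. Provided the last two suppress an E. coli-stimulated Attacin A reporter, I'll judge Imd involvement by them.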